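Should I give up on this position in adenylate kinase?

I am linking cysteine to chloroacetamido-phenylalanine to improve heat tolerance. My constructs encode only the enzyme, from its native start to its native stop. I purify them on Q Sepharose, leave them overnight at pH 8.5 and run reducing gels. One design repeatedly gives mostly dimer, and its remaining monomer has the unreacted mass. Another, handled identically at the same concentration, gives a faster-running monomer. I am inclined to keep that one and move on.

Yes, move on. The time to distrust a dimer band with this chemistry is when the protein carried a His tag and went over nickel resin. That combination can make a sound position look poor, and it calls for a retest without the tag. Your genes encode the enzyme alone and you purify by ion exchange, so that explanation is unavailable. You have also allowed time for closure at alkaline pH.

The ordinary reading therefore stands: this pair reacts poorly within its own chain. The residues may be too far apart or badly oriented, although the gel cannot say which. Switching to chloroacetamide is often worth trying for incomplete stapling, but you are already using it.

For the promising design, confirm that the fast band corresponds to a loss of 36 Da, and remove any minor dimer by gel filtration. Then compare its melting temperature and kinase activity with those of the parent. Adenylate kinase needs large domain movements to work, so even a cleanly formed staple could slow it considerably.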